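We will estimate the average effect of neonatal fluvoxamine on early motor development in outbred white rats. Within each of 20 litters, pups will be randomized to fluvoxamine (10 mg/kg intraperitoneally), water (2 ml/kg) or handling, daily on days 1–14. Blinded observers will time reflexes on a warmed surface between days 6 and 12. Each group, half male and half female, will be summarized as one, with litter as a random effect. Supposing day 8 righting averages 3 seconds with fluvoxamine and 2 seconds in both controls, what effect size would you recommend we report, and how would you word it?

Righting time reflects vestibular function, coordination, strength and arousal. Cold slows it, but the warmed surface limits that influence. Injection stress could also slow it, but the water group would then differ from the handled group. If fluvoxamine did nothing, all three groups should average about 2 seconds.

Pooling the sexes could conceal different responses. However, every group is half male and half female, so baseline sex differences cancel. Even if one sex slowed by 2 seconds and the other not at all, 1 second would remain the correct average effect, which is the stated target.

Because testing falls within the dosing period, drug still present could slow righting through arousal or muscle tone, and poorer growth could also contribute. Either could plausibly account for part or all of a second. Both would still be effects of fluvoxamine, so the estimate stands, although it should be described as performance during treatment without implying lasting impairment.

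The recommended effect size is the pooled mean difference of 1 second against water, with its confidence interval from the litter model. Suitable wording would be: “During daily neonatal treatment, fluvoxamine (10 mg/kg) increased day 8 righting time by 1.0 second relative to water-injected littermates, averaged across sexes (3.0 versus 2.0 seconds, or 50% longer; 95% CI for the difference, X to Y). Handled controls also averaged 2.0 seconds.” The interval between the last injection and testing should be stated alongside it.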